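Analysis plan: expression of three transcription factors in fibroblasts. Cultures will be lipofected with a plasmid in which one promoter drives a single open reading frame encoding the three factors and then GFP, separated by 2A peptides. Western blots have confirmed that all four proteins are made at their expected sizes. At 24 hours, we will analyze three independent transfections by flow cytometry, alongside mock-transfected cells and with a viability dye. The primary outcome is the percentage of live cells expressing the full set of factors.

GFP positivity will serve as the measure of the primary outcome. We considered whether one color is sufficient, because it overcounts complete cells when genes are spread across three or more transiently transfected plasmids. In that design, cells often express only part of the mixture despite abundant DNA uptake, and each plasmid needs its own reporter. Here, the factors and GFP are translated from the same transcript, with GFP last. There is no separate plasmid that could stay silent in a green cell, and the blots show that the proteins separate properly.

We will exclude debris by scatter, doublets by pulse area against height, and dead cells by the viability dye. The GFP threshold will be set on mock-transfected cells and held constant within each run. For each transfection, we will divide GFP-positive live singlets by all live singlets and multiply by 100.

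We will report the three percentages, their mean and standard deviation, and geometric mean GFP intensity. No adjustment for partial co-expression will be made. Very weak expressers may fall below the threshold, so the outcome will be described as detectable expression.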